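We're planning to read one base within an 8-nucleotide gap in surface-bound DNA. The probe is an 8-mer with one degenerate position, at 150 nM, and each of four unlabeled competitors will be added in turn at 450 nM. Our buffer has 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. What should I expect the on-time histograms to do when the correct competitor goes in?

You'll be timing one molecule's stay while another is trying for the same place. It's tempting to treat the stay as a private matter between occupant and site, but a challenger may end it early, perhaps by exploiting momentary loosening. It might also prevent rapid returns that would otherwise look like one long stay.

Your correct competitor is the strongest challenger. If you expect an unchanged histogram, you could overestimate its on-times and discard a good run as faulty.

Expect a shift toward shorter times, together with fewer localizations. A complementary oligo at 100–600 nM can do this in a gap without a designed toehold. Experience elsewhere is mixed, so confirm it on a known target. Run matched and single-mismatch competitors separately at 0, 150, 450 and 600 nM, recording both quantities. The mismatch should suppress binding much less. Allow two exponentials in each fit, and take the mean as τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), weighting by component populations. Use those measured means as your expectations for unknown samples.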